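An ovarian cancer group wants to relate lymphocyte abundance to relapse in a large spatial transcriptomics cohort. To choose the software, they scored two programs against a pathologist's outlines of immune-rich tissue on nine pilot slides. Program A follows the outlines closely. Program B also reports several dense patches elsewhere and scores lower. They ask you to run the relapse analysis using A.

**What does choosing A assume?**

It assumes unmarked tissue lacks infiltrates. Annotators can miss whole ones, so A might undercount lymphocytes and distort the association with relapse.

**What should come first?**

Shuffle crops of both programs' high-scoring unmarked spots with equally many random spots and some outlined positives. Have a second pathologist grade infiltration without knowing groups or predictions.

**What would reopen the choice?**

Disputed spots grading above random ones and like the positives would indicate omissions. Rescore with reviewed spots corrected, then with disputed spots excluded. A changed ranking leaves the choice unresolved.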